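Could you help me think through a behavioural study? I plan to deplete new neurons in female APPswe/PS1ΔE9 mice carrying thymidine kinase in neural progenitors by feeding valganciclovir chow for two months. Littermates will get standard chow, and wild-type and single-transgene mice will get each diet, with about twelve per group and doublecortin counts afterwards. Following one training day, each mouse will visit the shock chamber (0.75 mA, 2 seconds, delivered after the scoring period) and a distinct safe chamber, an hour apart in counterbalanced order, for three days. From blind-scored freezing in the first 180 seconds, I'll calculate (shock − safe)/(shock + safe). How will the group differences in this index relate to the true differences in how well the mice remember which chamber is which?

Because you score before the shock arrives, freezing reflects what each mouse expects in that chamber. Counterbalancing also keeps any carry-over from a shock an hour earlier from consistently favouring one chamber or group.

The main thing I would weigh is whether anxiety could make a group freeze everywhere despite intact memory. A proportional increase in freezing cancels in your index, while an additive one shrinks it. For illustration, 60% versus 20% freezing gives 0.50, and adding five points to both gives 0.44. Halving the index would take an extra 40 points in each chamber. Unconditioned freezing is usually only a few percent, so an anxiety difference that large is unlikely and would be obvious before the first training shock. Freezing that spreads to the safe chamber only after conditioning is generalisation, which is largely what you intend to measure.

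I would also consider the limits of the scale. Near-total freezing could hide discrimination, while almost none would make the ratio unstable. One 0.75 mA shock per day over this short schedule should usually produce intermediate freezing, so neither is likely to dominate. Effects of the drug or transgenes on general activity are addressed by your wild-type and single-transgene groups on both diets.

I expect the group differences in your index to follow the real differences in chamber discrimination in direction and approximate rank, although not on a linear scale of memory strength. Go ahead, and show raw freezing in both chambers by day alongside the pre-shock baseline. A lower index with preserved shock-chamber freezing and raised safe-chamber freezing would indicate poorer discrimination, whereas low freezing in both would suggest weaker conditioning. If the deficit follows the doublecortin loss and is absent from drug-fed mice lacking thymidine kinase, attributing it to the depletion is reasonable.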